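Disabling one property of a system frequently disables another that relies on the same parts.

A mutation that separates the gene regulator YAP from one partner, TEAD, also weakens its association with a second, SRF. In mammary cells, TEAD then seems necessary for responses that actually increase when it is depleted.

Stripping lysines from green fluorescent protein lets it dodge a disposal route in yeast. But the altered protein accumulates poorly, possibly because it misfolds, and under-reports aggregation. Neither modification leaves the rest intact.

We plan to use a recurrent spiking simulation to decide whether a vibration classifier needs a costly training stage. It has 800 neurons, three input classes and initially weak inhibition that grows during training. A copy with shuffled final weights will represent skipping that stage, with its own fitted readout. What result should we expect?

Like those proteins, the copy is altered in an extra way. Inhibition no longer follows each cell's drive, which probably destabilises firing. Accuracy may fall even below the untrained level, and we could pay for training unnecessarily. That collapse would not show that learned connections are required, since correctly balanced random ones can deliver nearly the full benefit.

1. Measure the trained network's final inhibition-to-excitation ratio.
2. Generate a never-trained network from the initial distribution and scale its inhibition to that ratio.
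3. Check that firing statistics agree, adjusting the scale on those statistics if necessary.
4. Fit its readout and compare held-out accuracy across seeds, including harder stimuli, before deciding on training.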